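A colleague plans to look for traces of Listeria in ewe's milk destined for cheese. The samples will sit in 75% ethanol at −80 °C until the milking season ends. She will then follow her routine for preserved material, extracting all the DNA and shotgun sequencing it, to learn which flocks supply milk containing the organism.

Sheep cells will contribute DNA that can swamp a trace of Listeria. Ethanol does not automatically exclude removing it: Brucella abortus in similarly stored cow's milk stays detectable after HostZERO host depletion. Listeria may fare worse, so she should pilot it.

Spike milk well above the qPCR limit, then preserve it. Extract triplicates using one kit, with and without depletion, alongside Listeria-free milk and blanks. If qPCR shows a higher Listeria-to-sheep ratio, with Listeria well above controls, confirm by sequencing at realistic levels and adopt depletion. Otherwise, keep total extraction or change preservation.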